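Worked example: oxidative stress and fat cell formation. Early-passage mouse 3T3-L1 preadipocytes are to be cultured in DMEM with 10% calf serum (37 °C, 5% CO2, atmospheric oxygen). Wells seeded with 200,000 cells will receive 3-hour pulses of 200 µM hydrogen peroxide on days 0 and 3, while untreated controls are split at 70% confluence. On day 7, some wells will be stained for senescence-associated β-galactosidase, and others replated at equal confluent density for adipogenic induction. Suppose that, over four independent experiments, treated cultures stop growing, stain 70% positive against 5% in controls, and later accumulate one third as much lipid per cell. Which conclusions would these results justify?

The results would justify concluding that repeated peroxide exposure induces premature senescence in 3T3-L1 preadipocytes, as judged by growth arrest and β-galactosidase staining, and reduces their subsequent adipogenic lipid accumulation by about two thirds.

Atmospheric oxygen exceeds tissue levels and can drive primary mouse cells into senescence, so could the incubator be responsible? It would have to affect the controls too, since they share the same atmosphere, yet they keep dividing and only 5% stain. The 3T3-L1 line is also immortalised and routinely grows and differentiates in air. Background oxygen therefore cannot account for the rise to 70%, which is attributable to the peroxide.

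Splitting the controls at 70% confluence prevents the staining that crowded cultures can develop. Replating at equal density and expressing lipid per cell mean that the deficit is not simply a shortage of cells, and four independent experiments show that it is reproducible. Together, these findings support a model in which oxidative stress leaves preadipocytes both senescent and less able to become fat cells.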